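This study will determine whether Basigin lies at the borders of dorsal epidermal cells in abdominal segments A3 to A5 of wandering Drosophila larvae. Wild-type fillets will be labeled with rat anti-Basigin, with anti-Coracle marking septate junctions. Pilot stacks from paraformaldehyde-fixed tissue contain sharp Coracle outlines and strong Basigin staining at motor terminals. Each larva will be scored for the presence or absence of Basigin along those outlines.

Scoring will use fillets exposed to anti-Basigin while still alive. The pilot stacks will be excluded because prior fixation can eliminate detectable epidermal staining while leaving motor terminals bright. Neither terminals nor sensory neurons will count as positive controls for the epidermis.

Fresh fillets will receive primary antibody in detergent-free saline for 15 minutes at room temperature. The dilution will begin at 1:100 and be adjusted on epidermal signal. Three PBS rinses of 3 minutes each will precede 18 minutes of gentle shaking in 4% paraformaldehyde. Blocking, Coracle staining, secondary incubation and washes will use a provisional 0.3% Tween-20. Triton X-100 is reported to be unsuitable for this antibody, but replacing it does not remove the need for live incubation.

Fixed-first and no-primary siblings will be imaged under identical conditions. A positive score will require border labeling that overlaps Coracle and exceeds the no-primary background. Support for this procedure is qualitative, and live labeling may cluster proteins, so localization will be verified with independent GFP protein traps. Conclusions will cover surface Basigin only.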